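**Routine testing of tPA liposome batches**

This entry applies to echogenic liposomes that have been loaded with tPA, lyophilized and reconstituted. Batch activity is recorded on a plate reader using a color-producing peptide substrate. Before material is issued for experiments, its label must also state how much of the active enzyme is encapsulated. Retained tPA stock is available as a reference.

Determine encapsulation from the activity that survives excess PAI-1 and is lost when detergent is added first. Enclosed tPA is sheltered from this protein but can still cleave small peptides, so relying on the increase after lysis can miss most or all of it.

1. **Adjust the sample to 3–5 µM tPA** in 20 mM HEPES, 130 mM NaCl, pH 7.4. Process free tPA identically to reveal inhibitor potency and detergent effects.

2. **Label four tubes** A (buffer), B (PAI-1), C (Triton X-100) and D (both). Keep final volumes equal so that rates are comparable.

3. **Bring C and D to 0.5% Triton** and wait five minutes at room temperature. This exposes their enclosed enzyme.

4. **Add active PAI-1 to B and D** in two- to fourfold molar excess over total tPA. Wait another five minutes for accessible enzyme to be inhibited.

5. **Dilute 40-fold, then serially,** in buffer with 1 mg/mL BSA. The series locates the range where rate tracks concentration.

6. **Mix 100 µL with 100 µL of 2 mM Pefachrome tPA** and record blank-corrected initial slopes at 405 nm. A plasminogen-coupled readout would miss the protected enzyme.

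7. **Do not discard a run because B remains active.** That activity is what you are measuring. To exclude incomplete inhibition, verify that B levels off with increasing PAI-1, D falls far below it, and free tPA is almost completely blocked.

8. **Record 100 × B/A as the enclosed percentage.** List 100 × D/C beside it, or subtract this background for a conservative value. Each ratio keeps detergent matched because Triton can change activity.

9. **Compare C with A for every formulation,** since the evidence is narrow and other labs' results are mixed. First correct C for Triton's effect on free tPA. A clear remaining excess suggests restricted substrate access, which makes B/A read low. In that case, report 100 × [1 − (A − B)/C] using corrected C.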